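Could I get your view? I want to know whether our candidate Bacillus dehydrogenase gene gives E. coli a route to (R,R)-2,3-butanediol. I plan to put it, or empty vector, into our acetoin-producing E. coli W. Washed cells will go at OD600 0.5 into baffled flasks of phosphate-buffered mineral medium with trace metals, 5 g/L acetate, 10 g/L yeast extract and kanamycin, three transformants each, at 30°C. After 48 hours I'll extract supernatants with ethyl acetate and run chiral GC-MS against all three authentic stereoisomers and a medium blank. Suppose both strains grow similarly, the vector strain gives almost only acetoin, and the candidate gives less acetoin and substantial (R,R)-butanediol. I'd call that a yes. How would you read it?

The claim is that the gene enables butanediol formation, so the first consideration is whether the product could arise without it. E. coli has native enzymes, including glycerol dehydrogenase, that can reduce acetoin. However, the vector strain shares those enzymes, grows similarly and gives almost only acetoin, making background activity an unlikely explanation. That control and the medium blank also cover butanediol introduced with the ingredients, while washing limits carryover from the precultures.

The carbon could come from either acetate or the generous supply of yeast extract. This would undermine a claim of production from acetate, but no such claim is being made. Acetoin from either source can test the gene. Likewise, acetoin could decline through evaporation or further metabolism, but the conclusion rests on the appearance of the diol, with the decline serving only as support.

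Extraction will leave a good deal of butanediol in the water, and acetoin will partition differently, so raw peak areas would not establish a mass balance. Those losses apply to both strains, however, and an achiral solvent cannot favor one enantiomer. They cannot plausibly create a substantial (R,R) peak in only the candidate samples. Acetoin can racemize during incubation, potentially changing the mixture of diols formed, but the diols are configurationally stable during ordinary extraction, and chiral GC-MS against all three standards addresses their identity.

Finally, the gene might act indirectly by increasing a host activity. Direct reduction of (R)-acetoin is the simpler explanation for a candidate dehydrogenase, and the stated question concerns what the gene confers on the cell, which does not require proof with purified enzyme.

The result would reasonably be read as a yes, and the experiment should go ahead as planned. There is little risk in concluding that the gene gives this acetoin-producing strain a route to (R,R)-2,3-butanediol under these conditions.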